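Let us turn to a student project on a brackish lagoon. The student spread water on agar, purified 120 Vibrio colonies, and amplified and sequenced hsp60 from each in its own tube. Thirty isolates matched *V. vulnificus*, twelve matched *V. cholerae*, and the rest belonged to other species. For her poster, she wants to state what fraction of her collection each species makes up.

When hsp60 is amplified from mixed community DNA, these two species tend to claim more than their share of reads. Each carries the gene on both chromosomes, which may contribute, as may primer affinity. But look at what our student counted. Every isolate had its own reaction and counts once, however strongly it amplified. The sequence only supplies a name. So she should simply divide by 120 and report that her collection is 25% *V. vulnificus* and 10% *V. cholerae*. Those figures need no correction.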